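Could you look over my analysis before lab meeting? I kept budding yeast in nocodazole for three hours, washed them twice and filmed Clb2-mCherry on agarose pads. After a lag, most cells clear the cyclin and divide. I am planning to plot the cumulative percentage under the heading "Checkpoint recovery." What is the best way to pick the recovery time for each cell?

People usually pick the start of Clb2 loss, but that shows only APC/C activation. Even after washout, perhaps half or more of your exiting cells may be slipping, with Mad2 still on kinetochores. The lag and the division do not exclude this.

Add Mad2-GFP and refilm from G1. At each cell's Clb2 downturn, call slippage if its Mad2 spot index exceeds 1.1 times the highest G1 value, and satisfaction otherwise. For the meeting, retitle the plot "Onset of Clb2 degradation" and explain that slippage may predominate.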